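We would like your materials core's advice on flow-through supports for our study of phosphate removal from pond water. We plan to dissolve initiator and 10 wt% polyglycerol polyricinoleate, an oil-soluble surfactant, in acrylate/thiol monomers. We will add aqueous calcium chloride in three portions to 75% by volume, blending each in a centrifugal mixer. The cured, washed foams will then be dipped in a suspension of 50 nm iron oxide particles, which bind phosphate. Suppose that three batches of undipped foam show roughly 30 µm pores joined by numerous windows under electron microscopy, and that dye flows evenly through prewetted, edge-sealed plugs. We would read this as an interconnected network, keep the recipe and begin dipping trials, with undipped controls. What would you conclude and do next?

The main thing your plan takes on trust is that a network open to dye will also be open to iron oxide particles, so it is worth asking how that could fail.

One possibility is that the foam is less connected than it looks. Polyglycerol polyricinoleate is known to stabilize the films between water droplets very well, and can give closed pores. Windows might then appear only when samples are dried and fractured for microscopy, while dye slips around the plug or along cracks. However, your plugs are edge-sealed and the flow is even, which is hard to reconcile with either shortcut. Numerous windows in three batches also argue against a lucky mixing run. Your observations outweigh the surfactant's reputation.

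Another possibility is that the windows strain out the particles. In 30 µm pores, windows are typically several micrometres across, tens to a hundred times your particle diameter, so individual particles should pass easily. The more credible mechanism is aggregation, perhaps encouraged by leftover calcium chloride, which would leave a crust outside and a bare interior. Yet the foams are washed, and an open network should release its salt readily. Some aggregation remains a risk with any iron oxide suspension, but it would call for adjusting the dip, and the trials you propose are the quickest way to find out. The same applies to how well the particles adhere.

Finally, the support or residual calcium could remove some phosphate and make the coating look better than it is. Your undipped controls already address that, so it needs no separate experiment.

I find the case for an interconnected network much stronger than the case against it, and I am confident in that reading. How much phosphate the coated foam will capture is still open, but nothing here justifies reformulating or characterizing the bare foam further. Keep the recipe and begin the dipping trials with your undipped controls, using plugs prewetted as they were for the dye test.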